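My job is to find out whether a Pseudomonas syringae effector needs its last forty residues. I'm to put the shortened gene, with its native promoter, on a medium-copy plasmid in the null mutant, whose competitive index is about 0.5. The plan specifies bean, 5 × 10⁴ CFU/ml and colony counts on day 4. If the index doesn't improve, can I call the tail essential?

I'd be inferring "never" from one look, timed for a different event. A sluggish response would fail that test just as a dead one would. I'm reminded of splice-blocking morpholinos, which act within days in flat cultures but build over weeks in lab-grown retina, possibly through slow entry, so useful ones look inert at first.

Here, day 4 reflects when the defect shows. If restoration takes longer, I'll assign a function to a dispensable tail. And in bean, even an intact gene on a native-promoter plasmid can give no rescue at day 4 but apparently full rescue at day 14. That is known for very few effectors, so I need a full-length control.

I'll compete the null, shortened and full-length strains separately against wild type, sampling on days 4, 7 and 14, with the last fixed as primary. I'll implicate the tail only if, that far into the plateau, the full-length gene rescues while the other two strains remain attenuated.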